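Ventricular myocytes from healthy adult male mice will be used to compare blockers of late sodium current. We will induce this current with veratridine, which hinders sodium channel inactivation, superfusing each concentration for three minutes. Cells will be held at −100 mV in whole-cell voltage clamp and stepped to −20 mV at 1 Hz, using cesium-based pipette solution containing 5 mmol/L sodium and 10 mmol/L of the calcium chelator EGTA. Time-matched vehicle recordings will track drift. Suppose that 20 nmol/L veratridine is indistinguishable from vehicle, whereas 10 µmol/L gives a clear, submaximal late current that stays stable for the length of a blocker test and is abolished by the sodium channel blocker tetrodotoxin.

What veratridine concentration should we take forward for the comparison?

A blocker comparison needs an induced current large enough for partial inhibition to be measured. At 20 nmol/L there is nothing above vehicle to inhibit, so the question is whether anything makes the response at 10 µmol/L misleading.

Treated cells admit more sodium than vehicle cells. In an intact, beating myocyte, this would weaken calcium extrusion through sodium-calcium exchange and could cause afterdepolarizations and contracture. Here, however, the pipette continually pulls internal sodium towards 5 mmol/L, 10 mmol/L EGTA buffers calcium, and the clamp prevents spontaneous firing. Holding at −100 mV also favours calcium extrusion between steps. Overload is therefore unlikely, and the stable current argues against a progressively shrinking sodium gradient.

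The extra current could in principle include leak or another conductance, since a step to −20 mV can open some calcium and potassium channels. Cesium suppresses most potassium current, though, and tetrodotoxin would not repair a leaky seal. Abolition by tetrodotoxin identifies the measured signal as sodium channel current.

Blocker readings also come later than their veratridine baseline. Because veratridine binds preferentially to open channels, its effect could build with repeated pulses and hide inhibition, while rundown could imitate inhibition. Neither is a practical concern, because stimulation is fixed at 1 Hz, the current holds steady for a whole test, and time-matched vehicle recordings track the remaining drift.

Finally, veratridine-modified channels differ from those carrying late current in disease, so absolute potencies may not transfer. Every blocker will nevertheless face the same inducer under the same voltage protocol, and a submaximal response makes it less likely that excess veratridine will mask inhibition. The comparison remains fair within the chosen model.

Take 10 µmol/L veratridine forward and run the comparison as planned. Confidence in this choice is high, since the current is clear, stable, submaximal and tetrodotoxin-sensitive under the very conditions in which the blockers will be tested.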